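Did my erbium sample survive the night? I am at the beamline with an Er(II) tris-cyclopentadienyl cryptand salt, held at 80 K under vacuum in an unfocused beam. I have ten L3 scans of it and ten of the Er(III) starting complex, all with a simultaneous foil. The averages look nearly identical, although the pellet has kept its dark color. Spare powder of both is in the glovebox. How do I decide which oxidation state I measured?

Most people would compare white-line positions, but these main peaks nearly coincide even when the sample is intact. Your Er(II) is 4f¹¹5d¹, and that diffuse 5d electron shifts the peak by an electronvolt at most. You would need an added 4f electron to get 7–8 eV.

Make a 1:1 pellet from your spare powders and scan it under the same conditions. Then plot d²μ/dE² for all three normalized spectra. Keep the grid and smoothing identical, smoothing only enough to make the starting complex's faint shoulder reproducible.

Er(III) should show an extra dip 2–3 eV below its white-line maximum, distinct from the deep dip of the peak itself. The mixed pellet should show it weakened. If your sample has no such dip at comparable noise, it was predominantly Er(II) in the beam. A residual dip means some Er(III), so compare your first and last scans for growth.

Finally, let air in and rescan. The peak should move slightly up to the Er(III) position, though the shoulder may not return. Don't claim a percentage, because this test has no established detection limit.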